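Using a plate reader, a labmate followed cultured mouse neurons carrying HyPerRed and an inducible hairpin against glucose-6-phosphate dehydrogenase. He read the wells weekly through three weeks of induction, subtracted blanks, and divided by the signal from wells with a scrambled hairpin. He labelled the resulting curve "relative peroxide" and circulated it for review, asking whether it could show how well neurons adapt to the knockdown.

Challenge the sensor in spare wells of both lines at every time point before interpreting this curve. Add peroxide, titrating the dose for these cultures, and confirm that fluorescence climbs, then recovers after washout and pyruvate addition. Resting signal must also clearly exceed that of neurons lacking HyPerRed.

Sustained interference with redox metabolism can put out a fluorescent sensor more severely than ageing does. A falling curve could then pass for adaptation while the cells remain stressed. Dividing by scrambled wells removes only the fading that both lines share. The warning rests on limited observations in flies, which is why his own wells must settle it.

He should retain only weeks when both lines are detectable and responsive, and state how many wells of each were unmeasurable. A plate reader also cannot distinguish dark cells from missing cells, so he should inspect them under a microscope.

Finally, he should fix a parallel plate at week three and quantify 4-hydroxynonenal relative to N-cadherin. This reports lipid damage even without a working sensor, though it gives no peroxide concentration.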